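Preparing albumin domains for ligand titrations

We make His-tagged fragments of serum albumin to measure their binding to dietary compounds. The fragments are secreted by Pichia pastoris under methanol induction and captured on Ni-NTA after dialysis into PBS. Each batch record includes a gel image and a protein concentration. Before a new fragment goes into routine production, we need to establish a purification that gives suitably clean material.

A good gel can conceal yellow Pichia pigment attached to the protein, and salt and imidazole leave it in place. Lauryldimethylamine N-oxide (LDAO) releases it from nanobodies, whereas Triton X-100 does not. Its suitability for albumin fragments is unknown, so begin on a small scale.

1. Bind two portions separately, keeping one as an untreated reference. Work in 20 mM Tris, 150 mM NaCl, pH 8.0.
2. Rinse each with 20 bed volumes containing 20 mM imidazole to remove host proteins.
3. Treat one with 20 bed volumes containing 1% LDAO to free the pigment, then 30 without it to clear detergent.
4. Recover both with 300 mM imidazole and scan at equal concentrations against elution buffer. Pigment-free material has no detectable signal at 350–500 nm. Omit LDAO if the reference qualifies.
5. Examine the detergent wash by SDS-PAGE to detect losses.
6. Compare ligand binding and measure residual LDAO, because albumin binds detergents.

If treatment compromises the fragment, try hydrophobic interaction chromatography, or cation exchange if it tolerates a pH below its isoelectric point.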